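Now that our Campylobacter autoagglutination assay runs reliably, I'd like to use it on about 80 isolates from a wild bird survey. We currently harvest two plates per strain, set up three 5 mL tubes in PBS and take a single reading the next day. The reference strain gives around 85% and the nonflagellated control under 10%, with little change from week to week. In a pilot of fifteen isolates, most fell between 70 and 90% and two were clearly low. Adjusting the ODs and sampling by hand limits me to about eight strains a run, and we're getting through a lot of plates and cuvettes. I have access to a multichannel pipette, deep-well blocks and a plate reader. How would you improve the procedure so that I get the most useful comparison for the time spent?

I'd move to deep-well blocks and try earlier readings and a second medium. Your assay is reproducible, but most isolates are near its ceiling by the next day, so settling speed may separate them better.

1. Try one plate per isolate, keeping growth age and conditions unchanged. You will need only about 4 mL of suspension.
2. Read all suspensions in the plate reader and calculate dilutions in a spreadsheet. Aim within 10% of your usual density, calibrating against a cuvette once.
3. Dispense 1 mL per well into three blocks, one per time point, so each is sampled only once. Mix, read a starting sample, seal and stand at your usual temperature.
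4. At about 2, 6 and 24 hours, transfer 100 µL from a fixed depth near the surface. A spacer on the multichannel keeps this consistent. Calculate the percentage drop from blanked readings.
5. Run 20 to 30 isolates per batch with both controls. Three independent cultures on different days are worth more than triplicate tubes.

First compare blocks with tubes using your controls and about six pilot isolates, including both low ones, because the shorter column changes settling times. Also test these in Mueller-Hinton broth with 0.002% Tween-20 (2 µL of 1% stock per mL). In C. jejuni, this can reveal partial flagellar defects that look normal in PBS or plain broth, even with well-separated controls. Read by 24 hours, as slower strains can catch up. It may not help with wild isolates, so switch only if it separates your high scorers reproducibly.

Then keep only one medium, the most discriminating early time and the overnight reading. If blocks prove noisy, use single small tubes and read samples in the plate reader.

Use low-passage stocks and check motility in low scorers, since flagellar expression can switch off during subculture.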